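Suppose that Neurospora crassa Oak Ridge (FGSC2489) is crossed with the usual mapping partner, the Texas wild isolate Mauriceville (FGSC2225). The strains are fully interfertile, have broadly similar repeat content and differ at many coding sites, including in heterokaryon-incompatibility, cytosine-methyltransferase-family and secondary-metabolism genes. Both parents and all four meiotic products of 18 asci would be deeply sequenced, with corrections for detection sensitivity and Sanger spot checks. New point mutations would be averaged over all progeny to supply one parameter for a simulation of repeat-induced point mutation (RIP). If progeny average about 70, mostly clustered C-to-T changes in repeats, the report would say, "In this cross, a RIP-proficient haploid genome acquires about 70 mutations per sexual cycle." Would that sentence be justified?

I first need the 70 to be real new mutations. Sequencing both parents removes inherited differences, complete asci let me check segregation, and sensitivity corrections with Sanger checks address calling errors. Clustered C-to-T changes in repeats fit RIP. Sharing of mutations within an ascus reduces the independent sample to 18, but does not bias the mean.

Where does each mutation arise? RIP acts in the haploid parental nuclei after fertilization and before they fuse. Meiosis then distributes the already mutated Oak Ridge and Mauriceville DNA, and each product inherits about half from each. The progeny mean therefore estimates the average of two parental burdens. I would get 70 from 70 and 70, but equally from 140 and zero.

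The sentence assigns that average to a RIP-proficient genome, so it assumes that both parents are comparably proficient. Full fertility doesn't establish that, and similar repeat content only suggests similar amounts of target. Meanwhile, the strains differ in cytosine-methyltransferase-family genes, and that family includes RID and DIM-2, which mediate RIP. The variants may be harmless, and shared cytoplasm might let one nucleus complement the other, but I can't assume either. If one genome is barely mutated, the parameter for the proficient one would be nearly twofold too low. Saying "in this cross" doesn't repair that.

The planned data can resolve this, because the many parental differences let me identify the haplotype surrounding each mutation.

I would not accept the sentence from the pooled mean, which supports only "progeny of this cross carry about 70 new mutations on average." I would assign mutations to their parent of origin and estimate a rate per full genome for each parent, then use those rates in the simulation, merging them into a single 70 only if they agree.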